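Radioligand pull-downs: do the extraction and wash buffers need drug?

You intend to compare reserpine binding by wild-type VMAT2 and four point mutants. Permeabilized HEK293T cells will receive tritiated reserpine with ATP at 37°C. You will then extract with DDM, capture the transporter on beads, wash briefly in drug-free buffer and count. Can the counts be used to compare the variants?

Yes, and the buffers can stay as they are. Early dosing causes trouble in a different procedure, where truncated VMAT2 from Pichia meets reserpine only at lysis and solubilization and is then fully purified. Some emerges empty, attached to a host oxidase. Findings on that vary among laboratories, so such preparations call for a dose after purification and their own occupancy measurement.

Your cells take up the drug warm and with ATP, while their vesicle membranes are energized. Reserpine loaded into permeabilized HEK293T cells this way stays measurably bound through DDM extraction and short washes. A comparative assay needs that measurable signal and does not require every site to be full.

1. Load all variants for the same time at the same radioligand concentration.
2. Include matched samples with excess unlabeled reserpine to define background.
3. Extract, capture and wash quickly, with identical timing for each tube.
4. Subtract background counts and divide by the amount of transporter recovered.

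Run the assay with its single loading step, and report each mutant relative to wild type.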